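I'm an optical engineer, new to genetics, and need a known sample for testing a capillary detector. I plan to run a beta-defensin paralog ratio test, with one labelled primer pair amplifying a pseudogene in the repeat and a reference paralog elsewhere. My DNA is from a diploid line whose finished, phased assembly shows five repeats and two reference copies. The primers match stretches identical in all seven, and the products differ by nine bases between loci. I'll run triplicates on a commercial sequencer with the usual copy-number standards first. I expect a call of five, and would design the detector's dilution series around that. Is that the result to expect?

Five repeat copies against two reference copies should give a test to reference signal ratio near 2.5, which calibration converts to a call of five. I want to see whether anything could plausibly turn that into four or six.

The classic failure is a sequence variant under a primer, which makes one copy amplify poorly. Here the primer sites are identical in all seven copies, so that is excluded. The reference might be deleted or duplicated, but the assembly shows two copies. A collapsed repeat would worry me in a draft genome, especially in this region, but a finished, phased assembly is about the best evidence of copy number available. The line could have changed in culture, although nothing here suggests it, and the planned sequencer run would probably expose such a change.

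Then there is the measurement itself. The shorter product might amplify or inject slightly better, but nine bases is a small difference, and the standards share that bias. Similar products can form heteroduplexes late in PCR, but denaturing capillary electrophoresis separates the strands and resolves nine bases easily. Other related pseudogenes could in principle amplify, but the established primers are chosen to discriminate against them, and I have no sign of an extra product here.

Precision is the remaining issue. Four, five and six copies give ideal ratios of 2.0, 2.5 and 3.0, so a single noisy reaction could be rounded wrongly. Calibrated triplicates should normally separate those values, even though the mean will not be exactly an integer.

I find no persuasive route to a different answer, so yes, I would expect a call of five with good confidence. Run the commercial sequencer check as planned and design the dilution series around five copies.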